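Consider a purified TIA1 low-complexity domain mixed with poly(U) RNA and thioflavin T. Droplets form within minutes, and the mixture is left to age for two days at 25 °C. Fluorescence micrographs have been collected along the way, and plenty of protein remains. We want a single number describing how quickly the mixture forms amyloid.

Start with the sources of light. Whole-sample fluorescence is F(t) = B + C(t) + A(t). Here B comes from dye and RNA, C from dye in condensates, probably restrained by viscosity, and A from dye on fibrils.

Because C is present immediately, a glowing droplet does not establish amyloid. Because a droplet image samples only a small, selected volume, its brightness need not track total A. Requiring brightening can therefore miss conversion altogether, although the cause and prevalence of unchanged brightness remain unsettled.

So record the whole sample from mixing, exciting at 440 nm and detecting at 485 nm. Remove B with a blank, and call the fresh signal F0. If C changes little, which a condensing but non-fibrillising variant can test, F(t) − F0 approximates A(t). For a clear rise, dividing by the final change gives

f(t) = (F(t) − F0)/(Fplateau − F0).

Our number is the time when f = 0.5. It marks half the signal change, which need not be half the protein. Nothing in this algebra identifies structure, so confirm new, unbranched fibrils by electron microscopy of fresh and aged samples.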